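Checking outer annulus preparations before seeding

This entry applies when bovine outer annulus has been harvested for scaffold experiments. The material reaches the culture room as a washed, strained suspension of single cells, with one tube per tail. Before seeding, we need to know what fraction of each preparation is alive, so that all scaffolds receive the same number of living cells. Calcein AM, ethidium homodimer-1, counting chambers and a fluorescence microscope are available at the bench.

1. Use ordinary direct staining. Collagenase pretreatment is needed for pieces of outer annulus, where calcein can miss live cells within dense matrix while ethidium still stains dead ones. These cells are already free of that matrix, so further digestion would only add handling.
2. Mix each tube gently and take an aliquot, because settled cells give unrepresentative counts. Heat-kill a spare aliquot and obtain some known healthy cells to provide references for both colors.
3. Stain in serum-free medium, protected from light, following the dye supplier's directions for suspensions. Serum can cleave Calcein AM before it enters cells.
4. Set exposures with both references and leave them fixed. Using healthy cells alone encourages underexposure of the red channel.
5. Load a chamber and count promptly, before the sample dries. Calculate percent viability as 100 × green/(green + red).
6. Base the seeding volume on green cells per milliliter. If the references look right, accept a low reading as real and review the harvest, since both dyes had free access to the cells.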